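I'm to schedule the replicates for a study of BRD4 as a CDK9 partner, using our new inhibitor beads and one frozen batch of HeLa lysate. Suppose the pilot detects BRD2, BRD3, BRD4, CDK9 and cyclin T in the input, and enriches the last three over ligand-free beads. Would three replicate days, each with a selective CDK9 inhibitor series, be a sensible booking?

Variation between cultures could blur the days, but they all share one lysate.

I am, though, explaining a captured protein by its known partner. That can mislead when the ligand fits a pocket on the supposed passenger itself. VI16743 and several unrelated kinase ligands enrich BRD2, BRD3 and BRD4 together, probably through their bromodomains, and that pattern would make all three putative direct binders, even with CDK9 present.

This pilot would show something different. BRD2 and BRD3 would be available but left behind, while the one with the CDK9-recruiting tail would arrive with its complex. Indirect capture remains a good explanation. I'll book the three days as proposed and compare the BRD4 and CDK9 curves.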